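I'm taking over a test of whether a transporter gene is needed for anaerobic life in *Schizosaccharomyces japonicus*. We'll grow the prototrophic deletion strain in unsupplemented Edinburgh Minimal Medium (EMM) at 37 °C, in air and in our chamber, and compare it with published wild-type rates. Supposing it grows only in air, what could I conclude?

An overlooked auxotrophic marker wouldn't explain it, since the strain is a prototroph and would have grown in that very medium.

My reference, though, comes from another laboratory. Whenever sample and control are measured in different places, any effect of place gets credited to the treatment. If even wild type can't grow in anaerobic EMM here, I'd be assigning this gene a role it may not have.

That is a real possibility. Wild type needs no sterol supplement and can reach about its aerobic rate under these nominal conditions, but not every laboratory finds that EMM works, and the cause is unresolved. So I couldn't yet conclude anything about the gene's anaerobic role.

I'll pilot the parent strain here at 37 °C, in EMM and yeast extract with supplements (YES), with and without oxygen. Anaerobic measurements will follow an anaerobic preculture in the same medium, to dilute lipids made in air. If the parent fails only in anaerobic EMM, I'll compare both strains in YES. If it thrives, I'll compare them side by side in EMM.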